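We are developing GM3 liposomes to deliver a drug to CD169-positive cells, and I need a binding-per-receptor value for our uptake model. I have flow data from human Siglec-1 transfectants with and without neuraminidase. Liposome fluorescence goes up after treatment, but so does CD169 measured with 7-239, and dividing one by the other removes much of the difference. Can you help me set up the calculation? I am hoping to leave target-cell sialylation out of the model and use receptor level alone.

Keep sialylation in for now, because your denominator probably contains the very effect you want to test. The cell's own sialic acids engage Siglec-1 and restrict access for both liposomes and 7-239. Nanomolar binding does not protect that antibody from masking. Neuraminidase can therefore raise both signals without adding receptor, and their quotient understates the gain.

Use 7D2 as the denominator. Like 7-239, it blocks ligand binding, but its staining changes little on desialylation.

Prepare matched samples with buffer or 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C, and check for reduced MAL-II binding. Titrate each antibody under both conditions, without taking an untreated plateau as proof that you have counted everything. Then measure 7D2, 7-239 and liposomes in separate aliquots so that they cannot interfere with each other. Include background controls, plus liposome tubes with Siglec-1 blocked to establish that binding depends on the receptor.

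Subtract background from every median, and let R be the treated value divided by the buffer value for each probe. The fold change in binding per receptor is approximately R(liposomes) / R(7D2). This is the relative value your model needs.

Also calculate R(7-239) / R(7D2). When this reproducibly exceeds one and R(7D2) is close to one, you have evidence of unmasking at similar abundance. It is uncalibrated, so do not convert it into a fraction of free receptors. Should both antibodies rise markedly, measure surface protein by biotinylation and immunoblotting before choosing any denominator.

If binding relative to 7D2 increases, the model needs an accessibility term as well as receptor level. The basis for this approach is a single overexpressing line, so repeat the measurements on your intended target cells. Those with little masking may show no shift.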